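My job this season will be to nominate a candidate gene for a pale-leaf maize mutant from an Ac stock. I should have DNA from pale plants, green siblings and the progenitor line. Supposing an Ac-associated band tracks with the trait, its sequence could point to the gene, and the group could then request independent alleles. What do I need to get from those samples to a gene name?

The gene name depends on having a real junction. I can get Ac junctions from two PCR rounds, so adapters and nesting would just delay me.

I'll put one 19-base 5' tail on both an outward Ac primer and several walkers, each finishing with ten degenerate bases and a six-base palindrome. Each tube gets 35 ng DNA, 0.2 µM Ac primer and one walker at 0.4 µM. After 20 linear cycles annealing at 72°C and two at 60°C, I'll dilute 25-fold and run 26 cycles with 0.4 µM tail primer, annealing and extending at 71°C.

These primers are new, so each also gets a tube to itself, reamplified likewise. Once bands appear only with the pair, I'll sequence a few clones to see Ac continue beyond the primer into a flank.

Then I'll compare the siblings. If no band follows pale leaves, I'll try more walkers, since recovery may be incomplete. If one does, I'll map its flank, check cosegregation with two specific primers, and nominate the gene at that site.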